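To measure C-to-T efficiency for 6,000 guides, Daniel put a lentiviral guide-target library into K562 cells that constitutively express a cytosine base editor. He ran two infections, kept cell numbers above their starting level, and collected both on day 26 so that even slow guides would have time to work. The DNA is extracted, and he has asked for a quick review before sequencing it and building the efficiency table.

The harvest date is the main weakness. An edit cannot wear off, but the cells carrying it can lose their share of the culture. From about three weeks, measured editing can decline and replicates can drift apart. Editor toxicity favoring cells with little activity is a plausible, unproven explanation. Daniel's high cell numbers limit chance losses but cannot stop selection, and a single harvest cannot reveal a decline. He should rerun the screen as follows.

1. Infect at least two independent replicates at roughly 800 cells per construct. Take the main harvests on days 10, 14 and 17. Add days 3, 6, 21 and 27 to locate the rise and any fall. Relying on the first week risks measuring very little editing.
2. Retain guides with at least 100 reads in every sample being compared.
3. Plot mean C-to-T editing at protospacer positions 4–8 against day. Correlate replicates at each position, and correlate days with one another.
4. Select consecutive days with near-maximal editing and agreement between replicates and neighboring days. Drop later days once editing or agreement falls, because they lower estimates and add noise.
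5. For each guide and position, divide summed edited reads by summed total reads across those days, within each replicate. Repeated harvests of one culture count as one replicate.
6. Compare replicates again before merging. Include mean squared differences, since correlation can conceal disagreement at highly edited positions.
7. Sequence guides and targets together in an early sample, because lentiviral recombination separates them. Report efficiency as edited reads / (total reads × correctly paired fraction).

If possible, he should cross-check by transiently transfecting editor into cells carrying only the library and harvesting about three days later. Support for days 10–17 comes from one cell line, so his own curve decides. Earlier or later harvests that prove equally stable can stay.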